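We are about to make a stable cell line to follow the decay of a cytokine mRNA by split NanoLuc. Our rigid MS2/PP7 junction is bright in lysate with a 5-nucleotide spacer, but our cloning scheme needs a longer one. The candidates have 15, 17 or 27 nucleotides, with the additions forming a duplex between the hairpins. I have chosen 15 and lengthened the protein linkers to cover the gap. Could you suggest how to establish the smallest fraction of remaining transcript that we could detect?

Your detection limit depends on starting well above background, and the 15 may give you almost nothing to follow. Settle the tag before making the line.

Subtract the reference length, divide by two because the addition forms both strands, and multiply by 33 degrees. Your candidates come to about 165, 198 and 363 degrees. The first two put the reporter halves on opposite sides, and longer linkers are unlikely to rescue them. The 27 restores the original orientation about 3 nm farther out, so expect reduced but real signal. Skipping the division would wrongly make the 15 look like a full turn.

Take the 27 as your provisional choice. The calculation has support from only one scaffold family, so check the complete folds and compare spacers from 5 to about 29 in lysate at matched RNA amounts.

Then titrate the best compatible tag against fixed reporter. Find the lowest amount reliably above the no-RNA control and divide it by your expected starting amount. Stay below the range where excess RNA separates the reporter halves, and confirm the limit in cells.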